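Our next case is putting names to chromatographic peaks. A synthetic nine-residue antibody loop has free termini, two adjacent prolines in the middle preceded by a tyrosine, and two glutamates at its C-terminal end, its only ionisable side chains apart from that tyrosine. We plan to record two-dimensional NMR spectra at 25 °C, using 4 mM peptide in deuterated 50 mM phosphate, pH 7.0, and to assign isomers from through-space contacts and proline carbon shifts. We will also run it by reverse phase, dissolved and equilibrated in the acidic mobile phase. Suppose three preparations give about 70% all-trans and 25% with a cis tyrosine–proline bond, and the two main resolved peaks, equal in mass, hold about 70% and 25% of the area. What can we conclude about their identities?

If these names turned out to be wrong despite three consistent preparations, the likeliest step to blame would be the transfer of populations from one solvent to another. NMR describes the peptide at pH 7.0, whereas the column samples an equilibrium established in acid, and equal masses cannot distinguish the isomers.

Acid will protonate the two glutamates and the C-terminal carboxylate, which could alter weak electrostatic contacts and shift the balance. To swap the assignments, however, the trans-to-cis ratio would have to move from 2.8 to about 0.36. That is an eightfold change, or roughly 5 kJ/mol, and it would also have to land by coincidence on the same two percentages. The cis preference here comes mainly from local packing of the tyrosine ring against proline. The tyrosine is neutral in both conditions, and the titrating carboxylates lie towards the end of a short, flexible chain. A shift of a few percentage points from pH or modest organic content is plausible, but a reversal is unlikely.

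The other hidden step is isomerisation on the column, which could make the areas differ from the injected populations. Substantial exchange during separation would produce a raised bridge between the peaks or merge them. Your peaks are resolved, and an aromatic–proline–proline sequence can isomerise unusually slowly, so exchange is unlikely to have altered their order of abundance. The isomers also share the same chromophores, so their areas should track their amounts closely.

You can reasonably assign the 70% peak to the all-trans form and the 25% peak to the form with a cis tyrosine–proline bond. The remaining 5% or so stays unassigned. This is an assignment by matching populations, and it is well supported because the two are so unequal. If you want confirmation that they are conformers, collect either peak, let it re-equilibrate and reinject it, which should regenerate both.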